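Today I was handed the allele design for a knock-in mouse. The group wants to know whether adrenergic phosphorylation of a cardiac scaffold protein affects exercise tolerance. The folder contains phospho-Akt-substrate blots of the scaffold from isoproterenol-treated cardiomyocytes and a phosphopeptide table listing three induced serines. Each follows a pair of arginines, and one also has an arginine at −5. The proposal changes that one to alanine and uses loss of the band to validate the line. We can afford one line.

Before choosing an allele, I need to know which substitutions actually remove this signal. The proposal assumes that one full motif means one detected residue. But the antibody can also read PKA-type sites without the −5 arginine, and isoproterenol induces two of those here. I expect the proposed mouse to keep the band. We might reject a correctly edited line, or see normal running and wrongly dismiss phosphorylation altogether.

I will settle this in cells first.

First, I will check the table's coverage for basic sites that were never observed, and request another digest if necessary.

Second, I will count all three serines, and any new responsive basic sites, as possible contributors. I cannot apportion the band by how well they fit the motif.

Third, I will express wild type, the singles, the doubles and the triple, each with vehicle or isoproterenol. After dividing phospho-signal by recovered scaffold, I will calculate retention as the mutant's treated-minus-vehicle value over the same difference for wild type.

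Fourth, I will find the combination that brings induction to background and check its localization and partner binding. A broken scaffold would confound any exercise phenotype. Single add-backs will show which sites the antibody sees, although a site it misses could still matter physiologically.

Fifth, I want each site confirmed on endogenous cardiac protein with a site-specific antibody validated against its mutant. Those reagents will also help characterize the mouse, whose genotype we will establish by sequencing.

Sixth, I will compare PKA and Akt inhibition, monitoring known substrates of both, before we name a kinase.

My provisional recommendation is the triple allele. The precedent for this blot behaviour is slim and comes from overexpression, so I will hold the order until the cell work is done. A single-site mouse would answer only the narrower question about that serine.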